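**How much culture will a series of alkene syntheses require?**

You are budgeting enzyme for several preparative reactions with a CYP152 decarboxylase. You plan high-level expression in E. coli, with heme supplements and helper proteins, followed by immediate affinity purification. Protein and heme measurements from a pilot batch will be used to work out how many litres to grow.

**What to watch for:** Immediate purification gives enzyme that is only about half loaded, since heme supply limits loading even in supplemented cells. Budgeting by protein mass overstates your catalyst about twofold. Budgeting by heme corrects that count, but still has you growing more culture than necessary.

**What to do:** Keep the supplements. Clarify the pilot lysate, measure its total protein, and add hemin at 0.02 mg per mg. Incubate for 16 hours, remove precipitate and purify. As a first try, drip in hemin freshly dissolved in dilute NaOH, recheck the pH, and mix in a dark cold room.

**What to expect:** You get active enzyme at roughly three quarters occupancy, and about 1.5 times as much heme-bound enzyme per litre. Treating it again after purification gains nothing. It is a good bet that the new heme sits in the proper pocket, but a heme assay counts strays too, so measure activity per heme.

**How to budget:** Divide the total activity your syntheses need by the activity recovered per litre of treated pilot culture. Grow that volume and treat its lysate the same way.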